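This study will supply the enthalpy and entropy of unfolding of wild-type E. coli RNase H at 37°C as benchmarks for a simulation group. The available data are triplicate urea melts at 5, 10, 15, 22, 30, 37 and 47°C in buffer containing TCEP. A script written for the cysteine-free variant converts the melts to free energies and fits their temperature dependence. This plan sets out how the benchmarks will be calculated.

The construct retains its cysteines, and two temperatures lie below 15°C. In that range, wild-type apparent ΔG plateaus despite TCEP, whereas the cysteine-free variant behaves normally. Running the script unchanged would underestimate ΔCp and distort both benchmarks, even though ΔG at 37°C might look right.

The primary fit will therefore cover 15 to 47°C, using ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Ts denotes the temperature of peak stability in kelvin, and ΔHs denotes the corresponding enthalpy. The 5 and 10°C results will be checked against its extrapolation, and systematic deviation exceeding replicate and prediction uncertainty will confirm their exclusion. Points that agree will be restored.

We will then calculate ΔH = ΔHs + ΔCp(T − Ts) and ΔS = ΔCp ln(T/Ts) at 310.15 K. Intervals will come from bootstrapping within each temperature. Because those intervals omit model bias, we will also present residuals and both benchmarks for cutoffs of 5, 10, 15 and 22°C, looking for convergence.

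The plateau remains mechanistically unexplained, so its values will not be supplied as true stabilities.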